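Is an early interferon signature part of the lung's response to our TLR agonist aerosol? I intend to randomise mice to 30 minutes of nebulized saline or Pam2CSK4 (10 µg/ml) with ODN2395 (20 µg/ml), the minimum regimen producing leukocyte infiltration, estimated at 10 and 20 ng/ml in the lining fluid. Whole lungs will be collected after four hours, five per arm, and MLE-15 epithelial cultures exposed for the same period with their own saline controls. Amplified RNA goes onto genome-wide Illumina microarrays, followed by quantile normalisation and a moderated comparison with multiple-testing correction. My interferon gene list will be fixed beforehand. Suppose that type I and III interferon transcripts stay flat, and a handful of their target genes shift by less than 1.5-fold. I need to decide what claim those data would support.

Starting at the nebuliser, most of the agonist never deposits, and the estimated lining-fluid concentrations are low, so I first wondered whether the stimulus could be too weak to induce anything. But this regimen recruits leukocytes, which means the lung detects it and makes inflammatory signals. Four hours is well placed to see those transcripts, and genes such as Cxcl1, Cxcl2, Ccl20 and Nfkbia provide a positive control on the same arrays. A wholly silent result is unlikely.

Next, interferon RNA could be missed. It is scarce and short-lived, may come from few cells, and can sit below array background even after amplification. Flat interferon probes therefore say little alone. However, secreted interferon acts on neighbouring cells, inducing targets such as Isg15, Ifit1 and Rsad2, often tenfold or more within hours. Those transcripts are readily measured and should outlast an early pulse.

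Finally, the signal is diluted in whole-lung RNA and somewhat compressed by the array. As a rough calculation, tenfold induction in cells supplying a fifth of the baseline transcript gives 2.8-fold overall, whereas the same induction in a twentieth gives about 1.45-fold. A small focal response could hide, but a broad one should not. The MLE-15 cultures offer an undiluted epithelial check, though only for that cell line. Quantile normalisation would not erase induction of a modest gene set.

Your data would support the claim that an appreciable type I or III interferon transcriptional signature is not part of the lung's response at four hours to this leukocyte-recruiting regimen. Base that on the predefined target genes and their confidence intervals, shown beside the inflammatory genes that do rise. A handful of shifts below 1.5-fold does not amount to a signature. Keep the wording to this dose and time, since later induction or production by rare cells remains possible.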